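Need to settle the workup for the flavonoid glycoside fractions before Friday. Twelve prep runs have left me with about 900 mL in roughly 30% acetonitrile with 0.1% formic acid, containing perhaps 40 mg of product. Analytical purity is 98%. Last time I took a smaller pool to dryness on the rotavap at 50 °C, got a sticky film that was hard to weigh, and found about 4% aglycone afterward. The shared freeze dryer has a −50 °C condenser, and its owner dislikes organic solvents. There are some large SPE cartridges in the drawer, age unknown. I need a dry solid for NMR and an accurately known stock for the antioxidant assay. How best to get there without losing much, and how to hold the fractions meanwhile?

I'd strip off the acetonitrile gently on the rotavap, then freeze dry the remaining water. Your aglycone most likely came from heating the glycoside as the formic acid concentrated, so keep it cool and stop well short of dryness.

Meanwhile, keep the fractions capped and dark at 4 °C, which should be fine for a few days. For longer, use −20 °C with room for expansion, and mix thoroughly after thawing. Save an aliquot as your HPLC reference.

Evaporate in portions with the bath at 30 °C, lowering the pressure gradually from about 150 to 30 mbar, until roughly 400 to 450 mL remains. That removes nearly all the acetonitrile, which a −50 °C condenser traps poorly. Keep any precipitate, since it is probably product. Check the purity, clear the residual formic acid with the dryer's owner, and shell freeze in flasks no more than a third full. Allow 48 hours, then redissolve in a few milliliters of water and dry overnight in a tared vial. This removes more acid and saves scraping up fluffy powder, but means starting by Monday or Tuesday.

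SPE is better if time is short or the owner objects, provided the cartridges are C18 or polymeric reversed phase. Age rarely matters much. Wash with methanol, equilibrate with water and test a small portion first. Load onto 5 to 10 g of C18 only after reducing the acetonitrile below 5%, or the product may run straight through. Wash out the acid with water, elute with methanol and evaporate at 30 °C, then dry overnight under high vacuum in a tared vial. Keep the flow-through until you've checked it.

For the stock, weigh 5 to 10 mg on a five-place balance and dissolve volumetrically. These solids can retain several percent water, so establish the content by quantitative NMR. Freeze in aliquots and recheck for aglycone, which is often the stronger antioxidant.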